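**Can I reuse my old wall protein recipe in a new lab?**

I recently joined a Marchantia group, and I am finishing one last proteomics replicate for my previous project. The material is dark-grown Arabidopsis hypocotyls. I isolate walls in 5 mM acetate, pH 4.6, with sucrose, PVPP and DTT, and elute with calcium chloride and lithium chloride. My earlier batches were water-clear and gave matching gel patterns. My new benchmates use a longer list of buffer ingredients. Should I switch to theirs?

**Accepted answer:** No, finish with the recipe you started with. Your benchmates' thalli can go nearly black during acidic wall isolation when DTT is the only reductant. Since a desalting column will not rescue such samples, liverwort preparations need 10 mM TCEP on top of 20 mM DTT and PVPP from the outset. You have Arabidopsis hypocotyls that give water-clear extracts, so there is no troublesome phenolic oxidation to suppress. Isolate, elute and desalt as usual, then run your normal gel to see that this replicate matches the others.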